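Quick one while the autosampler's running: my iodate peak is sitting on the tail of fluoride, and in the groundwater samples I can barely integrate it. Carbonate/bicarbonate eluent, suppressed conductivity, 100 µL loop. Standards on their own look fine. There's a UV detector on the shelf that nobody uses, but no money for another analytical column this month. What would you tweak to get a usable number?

Put that UV detector in line. Iodate absorbs at low wavelengths and fluoride doesn't, so the overlap largely stops mattering. Start at 210 nm, connected after the conductivity cell so that the suppressor has already lowered the eluent background. Use short, narrow tubing, check that the added backpressure is within the suppressor's limit, and let the lamp warm up for half an hour.

Your standards probably look fine because the groundwater has far more fluoride than iodate. Confirm that by injecting an iodate standard with fluoride at the sample level. If that still looks good, the sample's other salts or alkalinity are probably broadening the early peaks, so try a 25 µL loop or a fivefold dilution, provided you have signal to spare.

If the UV detector won't cooperate, try the eluent at half strength. You should gain some separation, though only a little this close to the void, and sulfate will come out much later, so extend the run. For iodate too low for either approach, post-column reaction with acidified iodide and detection at 352 nm is more sensitive and selective.

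For today's runs, use a tangent skim and peak height, with standard additions on a representative sample. Once you're on UV, check an unspiked and a spiked sample, since dissolved organics can also absorb near the front.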